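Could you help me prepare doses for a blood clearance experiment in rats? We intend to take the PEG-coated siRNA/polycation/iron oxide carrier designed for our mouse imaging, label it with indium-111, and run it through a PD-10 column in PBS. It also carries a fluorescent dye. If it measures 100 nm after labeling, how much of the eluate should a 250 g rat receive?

Filter the eluate before working out any volume. Complexes like yours emerge from that column with an extra, micron-scale population, as is known for one PEG-coated iron oxide platform bearing nonradioactive indium. A sterile 0.22 µm filter removes it, with roughly 80% recovery at that step.

Next, measure the filtrate's fluorescence against standards of the same particles, since the preparation leaves it far more dilute than your stock. Multiply your carrier dose per kilogram by 0.25 kg and divide by the measured concentration. Give that volume after confirming it is permitted and sufficiently radioactive.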